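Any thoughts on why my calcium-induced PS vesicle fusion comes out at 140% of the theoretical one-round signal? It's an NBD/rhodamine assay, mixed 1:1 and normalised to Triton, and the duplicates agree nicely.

My best bet is the Triton normalisation. Triton lowers NBD's fluorescence, so an uncorrected 100% value is too small and can inflate results by about this much. Duplicates would share that error.

In order, I'd check:

1. The reference. Make mock-fused vesicles with half the mol% of each probe and read them at the same total lipid and probe concentrations as your mixture. This gives the true signal for twofold dilution, without detergent or assuming that dequenching is linear.

2. The definition of one round. If your calculation assumes random pairing, only half the labelled vesicles meet an unlabelled partner. Further rounds, which PS readily undergoes in calcium, could then explain 140%. If it assumes twofold dilution, extra rounds cannot, because that is already the ceiling at 1:1.

3. Calcium effects on the optics. Aggregates scatter light, and calcium-bound PS changes the probes' environment. Add calcium to labelled vesicles alone and to unlabelled vesicles alone, and see whether either signal moves. A 515 nm long-pass emission filter reduces scatter.

For the next run, stop the reaction with EDTA at twice the calcium concentration, at matched pH, and compare the settled signal with the mock-fused standard. If it still exceeds the standard, check both stocks by phosphate assay, since extra unlabelled lipid raises the ceiling.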